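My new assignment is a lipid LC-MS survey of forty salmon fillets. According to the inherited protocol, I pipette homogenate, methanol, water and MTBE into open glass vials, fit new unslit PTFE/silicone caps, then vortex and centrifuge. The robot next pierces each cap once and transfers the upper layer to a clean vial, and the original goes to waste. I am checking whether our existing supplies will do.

MTBE, a vortexer and silicone-backed caps together make me stop and check the order of events. Trouble comes when repeated piercing fractures the PTFE and later mixing washes solvent across the exposed silicone. That releases polysiloxanes, and it would send me to unbacked PTFE discs and a conical side-port needle.

Here I add everything before the cap goes on. During vortexing, the solvent meets an intact PTFE face. The only puncture comes after centrifugation, with the liquid settled below the cap, and that vial is never mixed again. There is no step in which MTBE washes a broken septum.

Our current caps and needle will therefore do. I'll follow the protocol as written, adding labeled standards before extraction, tightening the caps properly and setting the draw height above the interface. The usual process blank and pooled sample will go in each batch. I would revisit the closure if someone later added a second extraction through the pierced cap, but for these fillets I can go ahead and book the instrument.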